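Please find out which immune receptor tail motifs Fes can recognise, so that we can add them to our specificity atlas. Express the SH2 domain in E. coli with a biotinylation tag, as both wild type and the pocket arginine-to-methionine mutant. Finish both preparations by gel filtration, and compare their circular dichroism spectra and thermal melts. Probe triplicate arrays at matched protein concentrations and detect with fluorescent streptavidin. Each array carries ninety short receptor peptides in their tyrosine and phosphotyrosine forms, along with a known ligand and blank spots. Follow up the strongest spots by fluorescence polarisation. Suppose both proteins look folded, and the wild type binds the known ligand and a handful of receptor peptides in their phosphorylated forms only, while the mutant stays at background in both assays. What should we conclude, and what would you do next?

Binding that needs both the phosphate and the pocket arginine is what I would expect from ordinary SH2 recognition, so I have to ask whether anything else could plausibly give the same pattern. Sticky peptides or direct streptavidin binding should also light up the mutant arrays. A general attraction to phosphate should pick out far more than a handful of the ninety phosphopeptides. Neither fits.

The mutant could be silent because it is damaged, but gel filtration, circular dichroism and the melts argue against aggregation or unfolding. They cannot exclude a small local rearrangement, though that would hardly alter my reading, since the unphosphorylated peptides independently show that the phosphate matters. Dense spots and tetravalent streptavidin could flatter weak interactions through avidity. However, fluorescence polarisation reproduces the binding in solution, and the mutant's failure there makes attraction to the dye unlikely. I am confident in the peptides that pass both assays.

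The remaining risk is in claiming too much. Spot brightness depends on peptide yield and accessibility, so I would not treat it as affinity, or take a dark spot as proof that Fes cannot bind. An isolated domain binding a short peptide also does not establish recruitment in cells, or phosphorylation of that receptor by the kinase. Those are separate questions, and a specificity atlas does not need them answered. A handful of sequences may suggest a preference, although it is too few for a firm consensus.

I would conclude that the Fes SH2 domain recognises these receptor motifs directly in vitro, in a phosphorylation-dependent manner, through its canonical pocket. My next step is to enter them in the atlas with their sequences, phosphotyrosine positions and the measurements supporting each, recording the negatives as not detected under these conditions. No further experiment is needed first.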